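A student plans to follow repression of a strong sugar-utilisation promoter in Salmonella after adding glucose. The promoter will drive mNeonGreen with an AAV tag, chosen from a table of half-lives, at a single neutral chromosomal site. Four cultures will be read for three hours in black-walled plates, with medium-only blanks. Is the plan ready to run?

One choice rests on figures from another class of system. Such figures build in whatever was plentiful there, and overpredict where it is scarce. Thus expectations from human serum overstate how much cholesterol one cellular transporter exports into mouse serum, possibly because mouse serum holds less of its preferred acceptor.

Here the table largely reflects plasmid-borne GFP, and the scarce item is reporter protein. At single copy, AAV can abolish fluorescence even from a strong promoter, probably because degradation outruns maturation. The student would have no decline to measure.

The plan therefore needs revising. Begin with ASV, because mNeonGreen is especially sensitive to tags. Expect it to keep roughly 60% of its untagged brightness and halve in about an hour. Results vary between laboratories, so verify both figures, using an untagged strain at the same locus and nonfluorescent cells. Block translation with chloramphenicol and spectinomycin, if the strain is sensitive, and read every ten minutes for three hours to find when the background-corrected, density-normalised ratio of tagged to untagged signal halves.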